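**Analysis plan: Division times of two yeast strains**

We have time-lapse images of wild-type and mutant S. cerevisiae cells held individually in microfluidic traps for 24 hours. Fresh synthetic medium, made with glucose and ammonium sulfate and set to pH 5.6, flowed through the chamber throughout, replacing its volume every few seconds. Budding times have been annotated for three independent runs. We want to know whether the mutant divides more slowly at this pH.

We will analyze the recordings as growth at pH 5.6. Acidification matters when yeast consumes ammonium in a fixed volume of untitrated medium, and there a blend of ammonium and urea with dilute buffer would be appropriate. In our chamber, the flow removes released acid within seconds, so it cannot build up and no change of medium is warranted.

We will calculate the intervals between successive buds, average them for each cell, and summarize each strain within each run. We will report the difference between strains with a confidence interval, treating runs as the independent replicates.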